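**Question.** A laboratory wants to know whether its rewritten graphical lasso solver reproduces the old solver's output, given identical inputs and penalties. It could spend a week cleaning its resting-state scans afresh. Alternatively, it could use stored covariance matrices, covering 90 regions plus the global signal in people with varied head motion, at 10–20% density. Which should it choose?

**Model answer.** The stored matrices leave a nuisance variable for a penalised estimator to deal with, and shrinkage may prevent that. At roughly 5–25% density, a global node fails to reduce the association of graph metrics with motion, whereas regression before fitting does reduce it. These graphs may well carry motion effects.

Such effects mislead when differences between people's graphs are interpreted as biology. Here, however, each matrix is compared only with itself under two programs. Both receive the same contamination, and two correct solvers must reach the same optimum whatever the input represents.

The laboratory should use the stored matrices. It should run both programs with the same penalties and convergence settings, and confirm that the estimated precision matrices agree within numerical tolerance.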